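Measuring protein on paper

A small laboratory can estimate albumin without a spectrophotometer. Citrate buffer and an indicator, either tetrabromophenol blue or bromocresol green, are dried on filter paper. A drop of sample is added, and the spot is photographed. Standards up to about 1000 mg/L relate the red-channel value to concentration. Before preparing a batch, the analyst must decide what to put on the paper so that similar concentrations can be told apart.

Buffer about one pH unit above the conventional recipe: pH 4 for tetrabromophenol blue and pH 5 for bromocresol green. Acidic recipes keep the blank yellow, as solution pKa values predict, but on paper they can make the calibration two to three times shallower. Start with 100–250 mM and 10 mM citrate, respectively. Excess buffer can flatten or bend the response, so tune its strength to your dye and sample. The evidence is limited, so calibrate one pH unit either side too, and choose by slope and linear range, even if the blank looks greenish.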